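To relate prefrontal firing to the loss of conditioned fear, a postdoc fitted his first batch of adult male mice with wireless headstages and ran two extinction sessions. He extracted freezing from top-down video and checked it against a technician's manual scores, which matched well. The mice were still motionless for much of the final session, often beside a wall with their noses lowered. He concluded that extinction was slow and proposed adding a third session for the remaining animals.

The lowered noses need attention before the schedule changes. These mice may be resting their headstages on the floor or wall, which even full-grown males can do. Freezing and rest are indistinguishable in that pose, so successful extinction could be hidden. The technician faced the same ambiguity as the software, and more careful rescoring would not remove it. Dropping those bouts would also throw away true freezing.

He should hold the remaining surgeries and establish whether this setup permits scoring. That means filming habituated, never-conditioned mice for a whole session with and without the headstage, adding a camera at floor level, and comparing travel, immobility, and time spent propping. The size of the bias and the benefit of habituation are both unknown, so he needs this direct check.

If the equipment produces propping or more immobility than daily variation explains, he should try a smaller battery or a counterbalanced tether with a commutator, then film again. If ambiguity stays frequent, an unequipped cohort on the same protocol should supply the freezing data, and firing should be compared between tones and baseline.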